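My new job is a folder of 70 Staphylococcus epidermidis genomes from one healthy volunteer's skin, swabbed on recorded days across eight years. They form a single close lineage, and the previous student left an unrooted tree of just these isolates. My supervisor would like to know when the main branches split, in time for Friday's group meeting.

Ordinarily I would run rtt and then node.dating, but rtt's root-to-tip regression overlooks the branches that tips share and can misplace the root. Perhaps a quarter of such analyses fail model checks despite a valid clock, while correctly rooted ones rarely do. That is only a guide from simple simulations, but it is enough to change my plan. I will express branch lengths as substitution counts and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, so that BactDating infers the root along with the split times. Comparing its root with rtt's will show whether they disagree here.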